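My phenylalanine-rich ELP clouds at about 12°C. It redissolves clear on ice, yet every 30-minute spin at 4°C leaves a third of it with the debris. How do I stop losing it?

Shorten the cold spin first, starting with 2 minutes at about 17,000 g. Most likely your ELP is just beginning to aggregate at 4°C. Small aggregates can form several degrees below the cloud point while the solution still looks clear, and half an hour gives them time to sediment and may warm the sample too. Your margin is smaller still if you measured the cloud point on a more dilute or less salty sample than the one you spin.

The best time depends on your construct and rotor, so spin aliquots for 2, 5, 10 and 30 minutes and run both fractions on a gel. Use the shortest spin that clears the debris, and expect some loss to remain.

Prechill the rotor, adapters and tubes, and decant straight into a tube on ice. Drain the preceding warm pellet well, because leftover salt lowers the transition temperature, and use as little salt as you can for triggering. Warming to 25 to 30°C may be enough by itself.

If losses stay high, dilute three- to fivefold with ice-cold water or low-salt buffer, comparing neat and diluted aliquots side by side. You can also set 0 to 2°C while watching for freezing, though slight cooling or dilution alone may do little. To check for warming, spin a tube of water under your usual conditions and take its temperature immediately. The next suspect is incomplete dissolution, since swollen ELP gel can look perfectly clear. Break up the pellet and give it an hour or two of gentle mixing in ice water.

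Meanwhile, keep those debris pellets. Extract them on ice in five to ten volumes of cold water for an hour, respin briefly, and pool the supernatant with your main batch. You should get much of the missing third back. If a gel shows the ELP stays in the pellet, it's aggregated or bound to debris, and a urea extraction is worth trying. Remove that urea before cycling again, since around 4 M can push the transition beyond practical warming temperatures.

If you still lose too much, include 1 to 2 M urea in the cold step to raise the transition temperature, provided any fusion partner tolerates it and an aliquot still clouds on warming, and dialyse it out cold at the end. In later rounds, when there's little debris, you can replace the spin with a chilled 0.45 µm low-binding filter.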